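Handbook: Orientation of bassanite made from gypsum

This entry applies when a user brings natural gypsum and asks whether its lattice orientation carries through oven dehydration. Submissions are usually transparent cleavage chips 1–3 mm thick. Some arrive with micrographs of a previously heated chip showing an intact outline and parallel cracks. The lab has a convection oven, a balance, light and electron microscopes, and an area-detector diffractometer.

1. Grind part of the sample below 35 µm before any heating. This matters most. Whole chips yield essentially random bassanite beneath their orderly surfaces, probably because retained water causes dissolution and reprecipitation. Neither airflow nor grinding afterwards remedies this.
2. Heat weighed powder and chips in open dishes at 130 °C for one hour. Reweigh them, since a 15.7% loss marks full conversion and about 20.9% indicates soluble anhydrite. Store under dry nitrogen to exclude moisture.
3. Deposit the powder on carbon-coated TEM grids from absolute ethanol, because water would rehydrate it.
4. Collect electron diffraction from several places on several grains, staying below roughly 3,000 electrons/Å² to limit damage. A single-crystal pattern from a porous, formerly single grain is evidence that orientation carried through.
5. Rotate the chips through 360° in 5° steps for X-ray pole figures, because surface pictures exaggerate bulk alignment.
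6. Report each result with its specimen size. The size at which behaviour changes is unknown, and finding it takes a thickness series measured by one technique.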